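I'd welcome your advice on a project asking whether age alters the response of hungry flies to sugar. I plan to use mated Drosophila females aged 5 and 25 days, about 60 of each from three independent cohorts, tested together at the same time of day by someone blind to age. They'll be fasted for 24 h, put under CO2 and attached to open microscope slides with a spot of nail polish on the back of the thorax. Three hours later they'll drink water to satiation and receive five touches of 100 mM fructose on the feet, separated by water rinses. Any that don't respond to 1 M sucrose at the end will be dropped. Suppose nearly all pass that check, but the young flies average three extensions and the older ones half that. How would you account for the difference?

Nail polish releases solvents that could irritate or sedate a fly, so mounting deserves consideration. To explain a twofold gap, however, the effect would have to persist for three hours and fall mainly on older flies. A small spot on an open slide loses most of its solvent within minutes, lies away from the tasting surfaces and is applied to both groups. The same interval is ample for recovery from brief CO2 exposure. With nearly all flies still extending to sucrose, preparation is an unlikely explanation.

Equal fasting may also produce unequal hunger, because reserves and energy use change with age. This could contribute appreciably, but it would be part of how age alters the response to a 24 h fast. It limits conclusions about mechanism without undermining the comparison.

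The likeliest account is a real age-related decline in responsiveness to fructose, from about 60% of touches to 30%. Water satiation controls for thirst, while the sucrose check argues against gross motor failure or selective exclusion. Older flies can still respond to a strong stimulus, but a moderate one triggers extension less readily. Weaker signalling from tarsal sweet neurons or weaker enhancement by hunger could produce this, and recording those neurons across fructose concentrations in fed and fasted flies would help separate the two.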